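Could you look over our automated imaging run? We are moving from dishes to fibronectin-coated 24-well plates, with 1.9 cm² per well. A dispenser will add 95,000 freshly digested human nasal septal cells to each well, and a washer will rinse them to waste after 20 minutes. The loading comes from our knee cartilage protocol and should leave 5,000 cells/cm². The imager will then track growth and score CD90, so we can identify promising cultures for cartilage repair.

Change the loading first. Your settings assume that a tenth will stay, whereas around half of a septal digest can attach, well beyond what knee figures or progenitor markers suggest. Your wells could start five times too dense.

Use load = target density × well area ÷ 0.55, which gives about 17,000 cells per well. Allow for 35–70% retention. Experience differs among laboratories, and washing affects attachment, so image a pilot plate straight after rinsing and substitute your measured fraction.

Then collect the rinse instead of sending it to waste. Culture those cells, the attached cells and some untouched digest at matched density and passage.

Do not rank cultures by the imager's readouts alone. All three populations generally grow similarly and become largely CD90 positive. Transfer each into alginate for 21 days, then measure glycosaminoglycan and stain the matrix. Attached cells have no demonstrated advantage over unsorted cells there.

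Finally, assay type I and II collagen RNA and run bone, fat and cartilage inductions on all three, using several donors. Reports contradict each other on the collagens and on whether rinsed-off cells can form every lineage.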